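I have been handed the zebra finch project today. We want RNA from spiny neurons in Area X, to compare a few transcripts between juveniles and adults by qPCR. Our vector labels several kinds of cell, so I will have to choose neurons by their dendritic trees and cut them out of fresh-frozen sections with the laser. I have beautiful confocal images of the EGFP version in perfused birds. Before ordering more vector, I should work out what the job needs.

First I must change the reporter to one fused directly to a multipass membrane protein, such as ChR2-YFP or eNpHR3.0-YFP, with no intervening 2A or IRES. Those still outline somata and dendrites after drying and solvents. Plain EGFP vanishes during air-drying, apparently escaping through membranes damaged by freezing and thawing, which our perfused birds could never reveal.

If cell bodies were enough, I would first try keeping EGFP, embedding fresh and holding sections frozen until rapid dehydration. But that handling is untested for dendrites.

I will aim to label about one cell in ten, so the trees stay separate. Sections of 10–12 µm get five minutes of drying, 30 seconds each in 75%, 95% and 100% ethanol, and one minute in xylene. Then I will pick 100–300 somata per sample at 40×, lysing each batch within an hour, and amplify before qPCR.

Support for the fusions is qualitative, from mouse dentate gyrus and cultured cells, so one unfixed finch brain goes through everything first. I must also consider whether an added channel could alter our transcripts.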